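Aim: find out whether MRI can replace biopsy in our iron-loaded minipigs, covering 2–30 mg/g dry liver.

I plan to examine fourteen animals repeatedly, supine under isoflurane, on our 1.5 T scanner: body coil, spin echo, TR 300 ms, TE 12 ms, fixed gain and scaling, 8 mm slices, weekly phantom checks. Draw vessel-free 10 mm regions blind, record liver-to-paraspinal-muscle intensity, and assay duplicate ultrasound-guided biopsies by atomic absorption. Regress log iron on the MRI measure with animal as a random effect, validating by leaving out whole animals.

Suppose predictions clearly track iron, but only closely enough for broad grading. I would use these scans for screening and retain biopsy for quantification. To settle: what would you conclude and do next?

Before blaming MRI for the scatter, I want to know where it comes from. Patchy iron makes biopsy imperfect, but the duplicates will show roughly how much error that contributes. Scanner drift should appear in the phantom checks, and leaving out whole animals prevents repeated scans from flattering the predictions.

I am less comfortable with dividing by muscle. That removes variation shared by both tissues, but adds anything peculiar to the muscle. Paraspinal fat can vary with age and condition in minipigs, and it is bright at a TR of 300 ms. The muscle also lies elsewhere in the coil's field. With gain and scaling already fixed, the ratio could add more error than it removes. It may still correct usefully for coil loading as animals grow, so I cannot assume liver intensity alone is better, but the existing images can settle that.

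The sequence could also limit precision. Iron shortens T2, darkening the liver, but also shortens T1, which partly offsets the darkening at this TR. Near the top of the range, I would roughly estimate a T2 of 3 to 4 ms, leaving only a few percent of the signal at 12 ms. Heavily loaded livers could then bunch near the noise floor, whatever the denominator.

I would conclude that this ratio supports broad grading, while being fairly sure it has not tested the limits of MRI. Before settling for screening, I would rerun the same validation using liver intensity alone, corrected for any phantom drift. If that remains too coarse, I would test multi-echo R2* mapping, with a first echo around 1 ms or less, against the biopsies. I am unsure whether the reanalysis alone will suffice, so biopsy would remain the quantitative method until either measure proves accurate enough.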